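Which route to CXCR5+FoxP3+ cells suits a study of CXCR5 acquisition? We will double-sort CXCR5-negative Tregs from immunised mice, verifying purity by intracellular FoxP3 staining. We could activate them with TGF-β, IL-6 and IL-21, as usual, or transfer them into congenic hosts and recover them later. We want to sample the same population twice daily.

Best answer: Contaminating helper cells are the common worry, but your double sort and purity check address that.

Driving a second trait can erase the first, provided that the first is still easily reversed. That happens to culture-induced FoxP3 under IL-6 and IL-21, which is why naive cells should get only TGF-β, anti-IFN-γ and anti-IL-4 for 3.5 days, with IL-2 untouched.

Your Tregs, though, come from immunised mice. Such cells retain FoxP3 and gain CXCR5 when given IL-6 and IL-21 with TGF-β. Take the culture route, which also makes repeated sampling easy. Add all three cytokines at your usual doses, and stain for both markers at each time point.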